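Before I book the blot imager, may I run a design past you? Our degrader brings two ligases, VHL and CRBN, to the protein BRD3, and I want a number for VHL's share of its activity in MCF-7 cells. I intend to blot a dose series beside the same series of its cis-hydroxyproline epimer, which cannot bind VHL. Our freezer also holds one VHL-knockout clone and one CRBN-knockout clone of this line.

Every band will reflect how much compound reaches the ligases and how well each ligase then works on BRD3. Changing the molecule can alter more than the arm you meant to disable. In HEK293 cells, the epimer of the dual-ligase degrader AB3067 beats its parent at degrading BRD4, although VHL deletion costs the parent tens of times in potency. Should your pair behave similarly, your design would overlook a useful ligase.

Give your unchanged degrader to wild-type cells and both knockouts, in threefold steps from 5 pM to 3 µM. Sample over 24 hours and fit the degradation rate and the DC50, the concentration giving half-maximal loss. Divide the VHL-knockout DC50 by the wild-type DC50 to get your number, and do likewise for CRBN.

Include the epimer in the wild-type and VHL-knockout plates. In that knockout both compounds have only CRBN to use, so their curves must overlay before your original comparison is acceptable. If they separate, report only the parent's shift.

The scientist replies, "How much faith can I put in a single clone, and what if it lets me down?"

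A clone's other quirks can distort the shift, so put VHL back and look for a return toward wild-type potency. If potency recovers, report the shift. If it fails to recover despite VHL expression, set that clone aside and repeat with independent knockouts.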